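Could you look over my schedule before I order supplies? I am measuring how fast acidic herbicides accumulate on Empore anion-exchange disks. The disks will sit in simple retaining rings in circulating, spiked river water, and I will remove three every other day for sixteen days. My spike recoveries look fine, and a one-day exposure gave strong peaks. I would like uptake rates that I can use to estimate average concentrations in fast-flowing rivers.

Add 0.2 µm polyethersulfone membranes to your order. Without them, disks in a strong current can begin failing physically after roughly seven days, leaving your later samples difficult to handle or extract. That timing is not well established, so test spares if you need to know it for your water. Otherwise, use uncovered disks only for detection over one to four days.

1. Leave the membranes in methanol overnight, rinse them and mount them over wet, conditioned disks. Use this arrangement in both tank and field.
2. Change the spiked water before the samplers strip about 10% of its volume, and measure the old and new water.
3. Fit each compound's mass to M(t) = M∞(1 − exp(−kt)).
4. Fit a straight line through the points up to ln(2)/k. Its slope over the mean water concentration is your rate, Rs.
5. Calculate river averages as M/(Rs × t), noting disk condition and replicate agreement.

Covered disks should survive sixteen days, but may be halfway to equilibrium by day six. Deploy beyond the half-time only if including later points hardly moves the slope, or your averages will be too low.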